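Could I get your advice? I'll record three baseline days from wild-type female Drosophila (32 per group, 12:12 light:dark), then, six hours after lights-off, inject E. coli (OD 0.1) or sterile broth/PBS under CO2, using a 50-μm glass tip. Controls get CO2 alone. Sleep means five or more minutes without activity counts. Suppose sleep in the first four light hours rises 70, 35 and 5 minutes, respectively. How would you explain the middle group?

I start with what the middle group receives. CO2, handling and any light used during the night are shared with controls, so they account for only about five minutes. That leaves roughly 30 minutes for the puncture and fluid. The glass tears cuticle and tissue, triggering wound and immune signalling, which can promote sleep.

Could the wound simply hinder movement? Inactivity scoring would count that as sleep, but flies generally walk normally soon after a fine puncture, and my window opens six hours later. Debility would have to persist and create whole five-minute gaps, which seems unlikely as the main cause. Normal counts per waking minute and prompt arousal after a tap would confirm that.

Next I consider the fluid. A tiny volume of PBS should be mild, but sterile broth can contain yeast-derived or other microbial fragments, and the needle can carry surface microbes inside. These might add some immune stimulation, though probably little with diluted broth.

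I would explain the middle group as a real, smaller sleep response to aseptic injury, with bacteria adding about another 35 minutes. Strictly, it measures wound plus vehicle, and a dry puncture would separate those if you needed to.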